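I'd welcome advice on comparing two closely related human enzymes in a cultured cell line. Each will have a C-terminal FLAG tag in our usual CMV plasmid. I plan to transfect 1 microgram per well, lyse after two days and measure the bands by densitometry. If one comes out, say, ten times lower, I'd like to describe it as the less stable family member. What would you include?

Above all, I'd include both enzymes in a second high-expression vector. Identical backbones look like a fair test, but a backbone can suit one coding sequence much better than another. This happens with human G6PC1 and G6PC2 in rat 832/13 cells, where a wide gap in one CMV vector nearly vanishes in another. Your design would read such a gap as instability.

Carry the FLAG tags over unchanged, which gives you four plasmids, and make at least two preparations of each. Transfect them all in one session at 1 microgram and at a lower dose, such as 0.25 microgram. Load several dilutions of every lysate and use only bands in the linear range. After normalizing to loading, work out the ratio between the enzymes for each backbone at each dose.

A ratio that moves toward one at both doses means the gap depends on the vector, so say that and continue in the better one. If it improves only at 1 microgram, suspect that the stronger enzyme is hitting a cellular limit. If it doesn't move, test your stability idea by measuring transcript levels and protein decay.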